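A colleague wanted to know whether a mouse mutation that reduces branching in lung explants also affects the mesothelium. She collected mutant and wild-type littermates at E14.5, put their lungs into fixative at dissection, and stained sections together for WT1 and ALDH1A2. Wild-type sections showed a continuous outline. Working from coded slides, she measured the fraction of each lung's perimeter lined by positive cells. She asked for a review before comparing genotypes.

Her measurement is appropriate, and she can proceed. WT1 and ALDH1A2 become doubtful guides to the mesothelium when embryonic lungs have spent about a week at an air-liquid interface, where even controls may lack the expected outline. The lungs on these slides went straight from the embryo into fixative, so that concern does not apply. Both proteins are established mesothelial markers at E14.5, and her wild-type sections look as they should.

She should calculate coverage as the length of surface lined by positive cells divided by the total surface length examined. Sections should come from matching lobes and depths, with folds and knife damage excluded by the same rule in both groups. She should then average the sections to obtain one value per embryo and compare genotypes, taking litter into account.

Reproducible gaps in the mutants would count as a mesothelial abnormality. As with any marker, a look at the nuclear counterstain will help her judge whether the surface cells are missing or are present with reduced expression.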